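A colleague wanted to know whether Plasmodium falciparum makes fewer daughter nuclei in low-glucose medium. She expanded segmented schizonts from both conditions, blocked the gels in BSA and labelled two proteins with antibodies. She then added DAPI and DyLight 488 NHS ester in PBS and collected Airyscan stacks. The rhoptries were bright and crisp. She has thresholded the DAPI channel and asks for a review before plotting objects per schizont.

The ester was diluted in plain PBS, which highlights protein-dense organelles and gives little help with boundaries. Touching nuclei may therefore have been counted as one. Stain spare gel with 10 µg/mL ester in 3% BSA/PBS, which outlines red cell, parasite and nuclear membranes. Blocking beforehand does not achieve this, because BSA must accompany the dye. Subtract that channel from DAPI, build surfaces and inspect them before counting. The improvement is unquantified, so compare both diluents on one gel, looking for nuclear rims and intact interiors after subtraction.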